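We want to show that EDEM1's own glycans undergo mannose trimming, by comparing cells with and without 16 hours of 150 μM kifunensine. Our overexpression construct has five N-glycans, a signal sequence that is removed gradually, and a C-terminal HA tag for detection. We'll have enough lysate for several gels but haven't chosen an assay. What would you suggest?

You might fear that altered sugars will affect antibody binding, but you're detecting a peptide tag.

Think instead about how you'll distinguish forms of a protein that is processed in more than one way. If two changes have similar masses, a size readout lumps them under whichever you set out to find. Beer analysts face this with a fungal infection marker that weighs exactly as much as a well-known plant compound, yet breaks into different fragments.

Here the contenders are 0.8–3.2 kDa of untrimmed mannose and roughly 2–4 kDa of uncut signal sequence. A bare band shift would therefore overstate your evidence for trimming.

With your treatment, taking off EDEM1's N-glycans doesn't abolish its shift, so something besides mannose contributes. That may be delayed signal cleavage, but the cause isn't settled. Build the assay around PNGase F. Denature both lysates, split each into digested and undigested portions, and load one gel with the digests adjacent. Confirm that digestion has finished, then measure the treated-to-control gap in each pair. Your evidence for trimming would be a gap that is reproducibly larger before digestion than after it.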